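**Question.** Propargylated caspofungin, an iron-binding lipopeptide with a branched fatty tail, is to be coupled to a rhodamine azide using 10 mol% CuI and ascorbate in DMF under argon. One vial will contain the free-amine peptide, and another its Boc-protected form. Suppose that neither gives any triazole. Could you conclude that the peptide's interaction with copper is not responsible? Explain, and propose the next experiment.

**Model answer.** The comparison blocks only one class of donor group in a molecule that has several. When a substrate is in excess over a metal catalyst, any binding sites left open may be enough to capture it, so partial blocking can leave the outcome unchanged.

Both vials contain ten peptides per copper, and both peptides retain closely spaced hydroxyls and amides. Two failures would show only that masking the amines is insufficient. Dismissing copper binding could mean abandoning a workable route.

Boc-protected caspofungin can give no product in a ligand-free click, probably because the rest of the molecule sequesters the metal. A copper ligand should therefore be present from the beginning. Repeat the protected reaction with 0.2 equivalents each of premixed CuI and 2,2′-bipyridine and 0.4 of ascorbate, as trial loadings. Since laboratories report differing outcomes, run a matched vial without ligand, and examine both by LC-MS after two hours. Rescue would not prove trapping, because bipyridine may also stabilise copper(I) or speed catalysis. To probe the cause, test whether the peptide inhibits the coupling of a simple alkyne.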